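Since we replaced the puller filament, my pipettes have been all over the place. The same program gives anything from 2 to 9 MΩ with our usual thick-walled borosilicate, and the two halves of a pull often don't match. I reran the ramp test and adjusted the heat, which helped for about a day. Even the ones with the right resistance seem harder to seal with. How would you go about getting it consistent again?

My bet is that the new filament is off-center or loosely clamped. Unequal halves suggest uneven heating, and a fix that lasts a day suggests something is moving. Assuming a Sutter-style puller, I'd check these in order:

- With the power off, confirm the filament is the same type and width, and snug its clamps. Center the glass in a box filament, or low within a trough. Replace the filament if it's warped.
- Align it over the air jet, usually 2 to 3 mm below. Mark the left and right halves, since a consistent difference points to alignment.
- If the scatter is random, clean the glass clamps, check that both carriages slide freely, and replace spent desiccant.

Then run a ramp test on fresh glass, set the heat near that value, and adjust velocity to the middle of the range giving four or five loops. Sitting at the edge makes the loop count flip, which alone can produce large resistance jumps.

Pull ten capillaries with a minute or two between them, aiming for identical loop counts and resistances within about 1 MΩ. If the ramp value keeps drifting, fit another filament.

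The poor seals probably reflect uneven tips, so inspect them, fire-polish lightly and use them within a few hours.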